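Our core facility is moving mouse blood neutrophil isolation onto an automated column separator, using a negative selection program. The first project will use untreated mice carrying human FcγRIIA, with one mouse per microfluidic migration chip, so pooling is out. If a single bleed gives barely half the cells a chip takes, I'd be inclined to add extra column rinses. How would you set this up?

Find out what enters the column before adding rinses, which are unlikely to free magnetically held cells. In this strain, negative selection can yield far fewer neutrophils from untreated than from platelet-depleted donors. Platelet-bound neutrophils may be captured, though depletion might instead increase circulating numbers. Evidence is limited and protocols may differ, so treat this as a risk to check on your separator.

Run untreated blood once, measuring Ly6G-positive numbers and their CD41-positive percentage in the input and the flow-through. If recovery is low with few input aggregates, work on the reagents, program and handling.

If aggregates are frequent and clean runs cannot fill a chip, pilot donor depletion. A reasonable first regimen is about 2 µg/g of anti-GPIbα by vein, several hours to a day before the bleed. Check with CD41 that depletion exceeds 90%, and observe the animals for shock, thrombosis and bleeding.

Put isotype-treated donors through the same program. Write depletion into this project's protocol if it improves cells per mL and leaves activation and migration as they are in those controls.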